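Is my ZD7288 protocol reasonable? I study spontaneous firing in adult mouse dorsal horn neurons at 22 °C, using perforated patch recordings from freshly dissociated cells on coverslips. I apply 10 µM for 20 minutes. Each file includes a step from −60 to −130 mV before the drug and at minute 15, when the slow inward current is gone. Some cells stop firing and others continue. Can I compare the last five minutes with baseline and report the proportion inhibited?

The usual approach is to compare firing before and after a short application, and its flaw is that the current may not yet be blocked. That matters for neurons buried in thick, cool adult slices, where 10 µM ZD7288 can need 70–90 minutes, probably partly because it penetrates slowly. Your cells are dissociated, with no overlying tissue, and your test step confirms that Ih has disappeared before you count spikes. Go ahead with your comparison.

1. Confirm that each cell fired stably before application, and use the final five minutes of that period as its control.
2. Document the block from your existing steps. Take I as steady-state minus instantaneous current and calculate 1 − I(15 minutes)/I(baseline), which should be close to one.
3. Check the seal, access resistance and spike shape throughout each recording. Apply the same quality criteria to every cell, so that a dying neuron is not scored as a responder.
4. Calculate the firing rate over drug minutes 15–20 and divide it by the control rate. Score a ratio of 0.2 or less as inhibited.
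5. Separate regular from irregular cells using their control firing. A cell is regular if the standard deviation of its intervals divided by their mean is below 0.5. For bursting cells, use intervals between burst onsets.
6. Analyze 20-minute vehicle applications in the same way, to see how often firing runs down by itself.
7. Report the proportion inhibited in each group, along with the preparation, temperature, concentration and exposure.

You can read continued firing as firing that persists without measurable Ih under your conditions. Silencing supports a role for Ih, with the ordinary reservation that ZD7288 is not perfectly selective. Extending these recordings to 90 minutes would only give rundown and off-target effects more time to develop.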